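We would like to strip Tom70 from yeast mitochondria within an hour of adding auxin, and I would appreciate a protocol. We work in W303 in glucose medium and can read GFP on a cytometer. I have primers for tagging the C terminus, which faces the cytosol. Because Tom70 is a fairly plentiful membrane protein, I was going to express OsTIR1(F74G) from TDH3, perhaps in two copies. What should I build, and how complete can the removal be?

Depletion stops improving once the receptor is moderately expressed, and beyond that it can get worse. TDH3 can cost you more protein in untreated cells while leaving more after auxin, so drop both that promoter and the second copy. Surplus receptor might bind target and ligase separately, but nobody should treat that explanation as settled.

First, integrate one copy of OsTIR1(F74G) behind ADH1. This is the choice that matters most.

Next, tag Tom70 with mIAA7 and GFP. Expect mIAA7 to shift untreated levels by roughly a tenth, AID* by a fifth and mAID by a third. Keep a tagged strain without receptor.

Give growing cells 0.5 µM adamantyl-auxin and take readings at 0, 15, 30, 60, 90 and 120 minutes. Call these F(t), the untagged reading B and the receptor-free reading N. Calculate basal loss as 1 − (F(0) − B)/(N − B) and the share left as (F(t) − B)/(F(0) − B).

Then look up Tom70's abundance. Near the 80th to 90th percentile, even organelle membrane proteins can be about 90% cleared in half an hour and over 95% in an hour, so investigate any plateau above 10%. Proteins in the top 5% can take two hours or more, and the very highest may never clear. Raising the dose to 5 µM may help those slightly, but extra receptor will not.

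If clearance is poor, test the weak RNR1 promoter against ADH1 before trying more receptor or a localisation signal. Pick the one with least Tom70 at an hour and tolerable basal loss.

If too much disappears without auxin, switch to GEM-GAL and add 800 nM estradiol shortly beforehand. Simultaneous addition delays depletion by about an hour, and overnight induction is leakier than ADH1.

This guidance comes from only a handful of abundant proteins, so trust your Tom70 curves over my forecast.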